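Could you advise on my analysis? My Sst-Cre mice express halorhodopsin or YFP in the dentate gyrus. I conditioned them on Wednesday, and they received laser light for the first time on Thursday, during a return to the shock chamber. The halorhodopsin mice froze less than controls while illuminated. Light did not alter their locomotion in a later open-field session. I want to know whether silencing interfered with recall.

A manipulation present during learning can become necessary for retrieval. When somatostatin cells are silenced during shocks, low laser-off freezing therefore calls for silencing them again in both novel and training contexts, a check worth making yourself because labs' results vary.

Your mice first received light a day after conditioning, so silencing could not have become part of what they learned. Go ahead with the ordinary comparison of percent freezing between groups, using one value per mouse. With silencing verified and locomotion unchanged, a reliable reduction supports disrupted recall.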